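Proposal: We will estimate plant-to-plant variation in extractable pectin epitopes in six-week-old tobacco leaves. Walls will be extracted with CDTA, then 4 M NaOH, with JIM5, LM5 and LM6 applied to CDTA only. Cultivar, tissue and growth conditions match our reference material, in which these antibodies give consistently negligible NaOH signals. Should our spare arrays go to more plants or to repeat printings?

Review: Replication helps only if the one fraction being read represents the target. When a polymer comes out in an unprobed fraction, every replicate repeats the same underestimate. Spikemosses would pose that problem, since their pectin epitopes emerge mainly in NaOH, where even JIM5 still detects homogalacturonan.

That error, however, needs appreciable signal in the omitted extract, and your reference profile excludes it for these antibodies in this very material. Keep the CDTA allocation. Spend the spare arrays on independently grown and extracted plants, because repeat printings measure only technical variation, and compare unsaturated spots representing equal starting wall mass.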